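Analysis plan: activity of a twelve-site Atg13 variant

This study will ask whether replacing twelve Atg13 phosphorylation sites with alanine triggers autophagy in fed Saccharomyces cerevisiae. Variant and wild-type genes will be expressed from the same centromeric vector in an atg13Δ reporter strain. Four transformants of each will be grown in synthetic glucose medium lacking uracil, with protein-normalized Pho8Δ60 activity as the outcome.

The variant will not be scored inactive from growing cultures alone, where constitutive autophagy may yield very little signal. Hydroxyurea (HU) greatly increases that signal for plasmid-expressed Atg13-44A without lifting wild type, and we will check for the same behavior here.

Log-phase cultures will be adjusted to OD600 0.3 and assigned to three arms: 200 mM freshly prepared HU, no treatment, and nitrogen starvation. OD and activity will be measured at four hours. The main contrast will be variant against wild type in HU.

That contrast will not serve as an estimate of untreated flux. Lessened dilution by growth is its probable basis, but stimulation of the variant by HU remains possible. A claim of drug-free induction will require an untreated excess in activity, or in autophagic bodies in pep4Δ cells.

An HU response in wild type will mark the comparison as confounded. No response in either strain, given slowed growth and successful starvation, will be reported as no detectable induction in these conditions. A variant-only response will advance to testing for Atg17 dependence and Atg19 independence.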